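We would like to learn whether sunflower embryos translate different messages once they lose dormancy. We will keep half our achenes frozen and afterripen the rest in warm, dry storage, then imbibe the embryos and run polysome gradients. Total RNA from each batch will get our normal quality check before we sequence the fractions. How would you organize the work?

Begin with total RNA from both lots, imbibed as planned and extracted side by side. Red rice supplies the warning: in at least one strongly dormant type, imbibed seeds previously afterripened for 16 weeks at 30 °C have an RNA Integrity Number (RIN) about two units below dormant seeds, despite germinating fully. Should sunflower do likewise, your check could reject one whole treatment.

Discuss values near 6 with your facility now. If the pilot shows a gap, try a second extraction method, suited to oily tissue, on spare powder from both lots. If there is no gap, or that method removes it, keep your cutoff and extract both groups the same way.

Pilot the gradients too. Broken messages can carry fewer ribosomes and mimic reduced translation, so RNA adequate for ordinary sequencing may still mislead here.

If the gap persists and both lots give resolved polysomes, process them identically, sequence total RNA alongside the fractions, inspect coverage of your candidate messages, and report that integrity is confounded with dormancy status.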